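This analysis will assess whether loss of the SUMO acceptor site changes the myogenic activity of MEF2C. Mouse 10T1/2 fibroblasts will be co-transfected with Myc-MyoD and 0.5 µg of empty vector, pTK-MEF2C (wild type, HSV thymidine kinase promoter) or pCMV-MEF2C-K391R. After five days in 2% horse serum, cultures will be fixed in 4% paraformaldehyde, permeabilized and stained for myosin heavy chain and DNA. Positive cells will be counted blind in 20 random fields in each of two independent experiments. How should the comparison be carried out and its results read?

The comparison can isolate the effect of K391R only if the two proteins are supplied in similar amounts. Here the wild type is driven by the weak thymidine kinase promoter and the mutant by the strong CMV promoter. Equal plasmid masses could therefore give very different protein levels, roughly severalfold to tenfold or more. Because MEF2C cooperates with MyoD in a dose-dependent way, even a few-fold excess could produce the increase in conversion expected from losing SUMO repression. Blind counting and an empty vector cannot separate these explanations.

The promoter DNA is not necessarily inert either. A strong CMV enhancer can compete for transcription factors and lower expression from the co-transfected MyoD plasmid. This effect is probably smaller than the MEF2C dose difference, but no single empty vector matches both constructs. The horse serum, fixation and permeabilization are shared by all cultures and suit myosin heavy chain staining, so they should not favour either protein.

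As designed, the mutant will probably give more myosin-positive cells, but that result cannot be attributed to loss of the SUMO site. Both coding sequences should first be placed in the same backbone, with the same promoter and tag, and compared with the matching empty vector over a short DNA titration at constant total DNA. MEF2C and Myc-MyoD should be immunoblotted in parallel wells at the switch to horse serum and early in differentiation. Conversion is best scored as nuclei within myosin-positive cells, normalized to transfection efficiency, since fusion reduces cell counts. Greater conversion by K391R at matched protein levels would support a restraining role for this lysine, whereas a difference that disappears on matching would indicate a dose effect.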